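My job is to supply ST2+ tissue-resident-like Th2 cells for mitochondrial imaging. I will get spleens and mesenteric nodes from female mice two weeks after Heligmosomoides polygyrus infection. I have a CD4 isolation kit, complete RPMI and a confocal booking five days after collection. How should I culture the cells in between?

These cells come with part of their differentiation already done. Habit would have me start from the beginning, but the signals that launch a lineage need not be those that finish it. I should ask what is still missing.

The worm has provided priming, leaving a tissue signal, IL-33, for me to supply. My usual anti-CD3/CD28 would actually lower both the percentage and number of ST2+ cells, even alongside IL-33, though no one knows why. I would mostly photograph mitochondria in the wrong population.

I will therefore leave the 12-well plates uncoated and seed 1.2 mL of total CD4+ cells at 0.5 million/mL, with 100 U/mL human IL-2 and 25 ng/mL mouse IL-33. IL-4 and anti-IFN-γ are unnecessary. TSLP would raise yield only with IL-25, and imaging needs few cells, so I will skip both and enrich ST2+ Th2 cells on day five.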